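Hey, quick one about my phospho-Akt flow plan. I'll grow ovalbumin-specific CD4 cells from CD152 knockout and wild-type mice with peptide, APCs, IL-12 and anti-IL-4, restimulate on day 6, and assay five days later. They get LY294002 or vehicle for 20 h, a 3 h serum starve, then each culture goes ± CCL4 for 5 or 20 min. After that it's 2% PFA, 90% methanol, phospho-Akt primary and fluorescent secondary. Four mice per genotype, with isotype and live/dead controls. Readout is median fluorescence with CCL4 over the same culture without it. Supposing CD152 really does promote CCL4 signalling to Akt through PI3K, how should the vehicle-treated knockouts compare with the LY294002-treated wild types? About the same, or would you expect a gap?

About the same, with both ratios near 1, if the response depends strongly on CD152. Vehicle-treated wild types should be the group that stands out, with a rise that is probably clearest at 5 minutes and fading by 20.

On your hypothesis, the knockout and the drug interrupt one pathway at different points. The knockouts lack the input that lets CCL4 signal efficiently to Akt, while the treated wild types have that input but can't pass it through PI3K. LY294002 is reversible, so keep it in during the starve and stimulation. If CD152 only boosts a response that can occur without it, the knockouts will sit somewhat above the inhibited wild types, and adding LY294002 to the knockouts should close that gap.

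Either the knockout or 20 hours of inhibitor could change how much Akt the cells contain, which would matter if you compared raw fluorescence. But you're dividing each culture by its own unstimulated sample, and both halves start with the same Akt pool. To fake a response, total Akt would have to change appreciably within 5 to 20 minutes of adding CCL4, which is far too quick for a protein that turns over across many hours.

So compare the fold changes as planned, with each mouse as one replicate. You'd expect clear induction in vehicle-treated wild types and little or none in the other three groups.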